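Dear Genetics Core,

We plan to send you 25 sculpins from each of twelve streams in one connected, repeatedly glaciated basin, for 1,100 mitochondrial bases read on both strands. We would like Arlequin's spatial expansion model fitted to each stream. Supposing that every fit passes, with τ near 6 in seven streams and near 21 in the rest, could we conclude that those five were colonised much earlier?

Dear colleagues,

Sequencing error is the usual worry, but with both strands read it is no plausible source of a fifteen-difference gap.

Our concern is that the analysis stipulates part of the answer, namely that each sample records a single event. When a stipulation is wrong, the fitted quantities shift to accommodate it, often with no visible strain. Physiologists meet this when they calibrate a voltage dye with overstated sodium and chloride permeabilities: the curve fits well, but the dye's sensitivity comes out too high.

Your vulnerable quantity is τ. If the whole basin saw two expansions, pairwise differences could peak near both 6 and 21. The model can pass while following only the dominant peak, and chance can decide which that is in each stream. You would be reporting two histories where there was one.

So that result wouldn't establish earlier colonisation. We would overlay observed and expected curves for each stream, pool the streams, and see whether the pooled peaks recur within them. We would then simulate one and two expansions with your sample sizes, 1,000 times each, to see whether a shared history reproduces your split. Any resulting dates should be given per peak, and as provisional, since contact between old lineages can look similar.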